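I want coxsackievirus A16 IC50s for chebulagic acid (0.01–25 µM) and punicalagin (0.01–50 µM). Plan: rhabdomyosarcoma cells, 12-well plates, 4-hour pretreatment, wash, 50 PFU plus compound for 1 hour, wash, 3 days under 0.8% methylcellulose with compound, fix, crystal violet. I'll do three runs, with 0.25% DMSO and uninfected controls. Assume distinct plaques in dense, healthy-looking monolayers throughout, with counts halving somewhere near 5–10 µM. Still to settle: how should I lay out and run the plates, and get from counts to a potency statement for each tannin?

Three days of tannin exposure could reduce plaques by harming the host cells. To explain a halving of counts, though, the damage would need to be substantial at 5–10 µM, and your monolayers remain dense and healthy-looking up to 25 or 50 µM, with distinct plaques. That makes toxicity an unlikely explanation. A matched viability assay is needed only to put a number on selectivity.

Tannins can also bind virions or cell surfaces directly. That is still antiviral activity, but with compound present at every stage, your result won't identify which step is blocked.

I would give each plate eight concentrations of one tannin, three infected vehicle wells and one uninfected well, with duplicate plates per tannin per run. Concentrate the doses around the transition: 0.01, 0.1, 1, 2.5, 5, 10, 15 and 25 µM for chebulagic acid, and 0.01, 0.1, 1, 2.5, 5, 10, 25 and 50 µM for punicalagin. Keep DMSO at 0.25% throughout and each well's dose constant across pretreatment, inoculum and overlay. Use fresh compound dilutions and one virus dilution per run, standardise the time between mixing and inoculation, rock during adsorption, and leave the overlaid plates undisturbed. After staining, express each count as a percentage of its plate's vehicle mean. Fit each run against log concentration with a variable-slope logistic curve, fixing the top at 100% and the bottom at zero if the data support it. Report the geometric mean of the three IC50s, with a 95% interval calculated on the log scale, as the concentration halving CVA16 plaque number in rhabdomyosarcoma cells under continuous treatment, without visible cytotoxicity. Expect roughly 5–10 µM for each, and call them similarly potent unless the paired runs clearly separate them.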